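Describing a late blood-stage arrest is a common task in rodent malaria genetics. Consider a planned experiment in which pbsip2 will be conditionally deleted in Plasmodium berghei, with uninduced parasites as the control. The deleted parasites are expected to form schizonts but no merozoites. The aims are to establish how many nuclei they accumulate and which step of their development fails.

The answer depends heavily on the stain. Over a third of these arrested schizonts can display more than ten Hoechst foci, yet only a few percent display more than ten nuclei with Giemsa. Treating foci as nuclei turns an apparently severe defect into a mild one, so the two must be measured and named separately.

Begin parallel synchronized cultures six hours after injecting mice with mature schizonts. From about 18 to 28 hours after injection, prepare Giemsa-stained thin smears at two-hour intervals. Count nuclei, and keep a separate record of merozoite formation. At the last time point, incubate a sample of each culture in Hoechst 33342, at 1 µg/ml in PBS, for ten minutes at 37°C and count foci.

Read all samples blind, sorting cells into classes of 2–5, 6–10 and more than 10. A sensible start is 100 schizonts for each stain and condition, in each of three independent experiments. Compare deleted with uninduced parasites one stain at a time, expecting some reduction even with Hoechst. Measure schizont DNA content by Hoechst flow cytometry as well. A value close to the control argues against a major replication defect, though a modest one remains possible.

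Plasmodium segregates its chromosomes without breaking down the nuclear envelope. The extra foci are therefore probably chromosome sets in nuclei that missed their last division. Giemsa may instead merge separate but crowded nuclei, and differences in preparation and imaging could add to the gap.

To identify the failed step, first verify that both stains agree in segmented controls, adjusting the scoring if necessary. Then examine arrested cells with an envelope marker or electron microscopy. Several foci within one envelope indicate an undivided nucleus, whereas an envelope around each indicates Giemsa undercounting.

Until that evidence is in hand, present both counts, and describe many foci with few Giemsa nuclei and normal DNA content as likely chromosome segregation without the final nuclear division.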